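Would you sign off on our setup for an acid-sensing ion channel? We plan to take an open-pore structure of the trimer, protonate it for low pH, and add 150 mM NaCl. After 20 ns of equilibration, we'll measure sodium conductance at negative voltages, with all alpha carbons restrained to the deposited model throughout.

Those restraints reach well beyond the gate. When a whole pathway is locked, an undersized doorway anywhere along it has no chance to expand and can govern the total traffic.

Your sodium ions reach the pore through extracellular fenestrations. In pentameric receptors, holding such openings at their cryo-EM dimensions can suppress inward current severalfold and fake rectification despite an open pore. I can only suspect it in your channel, but you could mistake poor access for a poorly conducting pore.

Before production, add a relaxation stage of about four 1 µs runs, unrestrained and without voltage. Monitor fenestration widths until they stabilise, then restrain the backbone at 5 kcal/mol/Å² to each of two or more still-open snapshots. Compare these with the deposited model at both polarities. If the pore always collapses, try restraining it alone while the extracellular domain relaxes, though that fallback is untested.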